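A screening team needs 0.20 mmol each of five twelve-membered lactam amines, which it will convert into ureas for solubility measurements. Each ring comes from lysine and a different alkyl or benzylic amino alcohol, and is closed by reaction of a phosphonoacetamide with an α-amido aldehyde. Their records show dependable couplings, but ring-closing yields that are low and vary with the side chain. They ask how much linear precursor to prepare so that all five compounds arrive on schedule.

Most people would divide the target amount by the old yields and scale up, perhaps alkylating the central amide to encourage folding. The first move wastes material, and the second can leave them with none.

The amount required is n = target ÷ (oxidation yield × closure yield × deprotection yield). Closure is the term to work on. It reflects competition among three fates of the aldehyde:

Fraction closing ≈ k(ring) ÷ [k(ring) + k(dimer) × concentration + k(decay)].

Dilution suppresses dimerization but cannot prevent decay, so k(ring) must rise. Roughly, k(ring) is the fraction of folded chains multiplied by their rate of attack. A 2,4-dimethoxybenzyl (Dmb) group on either amide may improve folding. The central nitrogen, however, adjoins the aldehyde's α-carbon, where bulk probably cuts the attack rate enough to abolish closure. It follows that Dmb belongs on the distant lysine ε-nitrogen. This mechanism is inferred, and the direct evidence on placement is narrow.

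To get it there, treat Nα-Cbz-lysine (preferable to Boc) with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol overnight at 40 °C. Acylate the collected solid using 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane. Split this intermediate five ways and attach each unprotected amino alcohol with PyAOP/DIPEA.

Oxidize each for 90 minutes with 1.2 equivalents of Dess–Martin periodinane in dichloromethane. After thiosulfate and bicarbonate washes, feed the crude aldehyde over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, to about 5 mM. Leave overnight at room temperature. Verify the monomer mass and an E coupling near 15 Hz, then free the amine with 9:1 TFA/thioanisole for four hours at 50 °C.

Budget for about four-fifths surviving closure. Provisionally assuming the same for the other two steps gives 0.20 ÷ 0.8³, or about 0.4 mmol of each precursor. Revise those assumptions after a pilot.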